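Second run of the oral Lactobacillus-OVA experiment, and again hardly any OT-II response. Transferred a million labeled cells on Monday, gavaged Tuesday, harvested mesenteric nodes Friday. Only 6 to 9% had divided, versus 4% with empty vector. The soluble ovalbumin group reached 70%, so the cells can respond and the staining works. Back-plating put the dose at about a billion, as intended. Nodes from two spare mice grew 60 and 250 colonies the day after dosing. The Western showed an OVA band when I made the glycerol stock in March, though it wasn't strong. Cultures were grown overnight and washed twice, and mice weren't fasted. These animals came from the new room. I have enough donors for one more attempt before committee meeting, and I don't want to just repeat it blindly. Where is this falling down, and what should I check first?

My best bet is too little antigen. A billion weakly expressing bacteria probably carry micrograms of OVA at most, whereas soluble OVA is usually fed in milligrams. Delivery is my second suspect. Your node counts are plausible for Lactobacillus, but that many colonies could come from the capsule and attached lymphatics without any bacteria reaching the T-cell zone.

First, run a Western on a culture prepared exactly as for gavage, loading known cell numbers and supernatant beside an OVA dilution series. Include a log-phase culture, since acidic overnight cultures can lose protein, and washing discards anything secreted. Plate with and without antibiotic to check plasmid retention, and confirm that the construct includes the OT-II epitope, residues 323 to 339.

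If expression has faded, restreak or retransform and pick a strong clone. If log phase is better, harvest then, inducing if required. If you can spare a few OT-II cells, culture them with dendritic cells and killed bacteria, using empty vector plus peptide as a positive control. Failure there argues for fixing the construct before using more mice.

If expression looks good, fast the mice for four hours, give 5 to 10 billion in bicarbonate on three consecutive days, and harvest Peyer's patches too, five days after the first dose. The new room's microbiota could matter, but I'd chase that last. Include a group injected with killed bacteria: a response only there points to oral delivery and gives your committee an interpretable result. In that case, check entry by staining serial sections of untrimmed nodes from spare dosed mice for the bacteria, CD3 and B220.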